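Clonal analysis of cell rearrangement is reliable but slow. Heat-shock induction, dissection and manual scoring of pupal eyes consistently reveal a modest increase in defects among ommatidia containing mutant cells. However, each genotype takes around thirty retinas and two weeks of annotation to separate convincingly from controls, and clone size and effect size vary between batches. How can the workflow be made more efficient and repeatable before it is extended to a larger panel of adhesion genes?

I would first regroup your scored ommatidia by which cells are mutant. Adhesion proteins can act through differences between neighbors, so pooling may dilute a strong effect at one position and make it vary with clone size.

- For cone cell intercalation, separate anterior/posterior cone cells, polar/equatorial cone cells and surrounding primary pigment cells, noting whether one or both of each pair are mutant. Keep fully mutant ommatidia separate, and compare each class's defect rate with wild-type ommatidia within each retina.
- Automate annotation by segmenting junctions with Cellpose or Tissue Analyzer, and validate against retinas you have already scored. Keep two or three fixed measures, such as lattice cell number and cone cell contacts, and review flagged cases blind.
- Standardize induction with four-hour egg collections, consistent larval density and a timed 37°C water bath shock, aiming for small clones.
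- Collect white prepupae and dissect at one age, such as 40 hours at 25°C, because unfinished patterning resembles a defect.
- Include neutral clones and a known positive in each batch, treating the retina as the replicate and batch as a factor.

Before scaling up, resample your existing data to see whether grouping helps and how many retinas the paired analysis needs, then test that number in two fresh batches.

For a large panel, GMR-GAL4 RNAi finds some hits quickly, using two lines per gene and about eight retinas each. However, uniform loss can preserve the adhesion balance and look normal, so test negatives in mosaics, scoring all positions, before discarding them. eyFLP removes the heat shock altogether, but its larger clones give mixed ommatidia mainly at their borders.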